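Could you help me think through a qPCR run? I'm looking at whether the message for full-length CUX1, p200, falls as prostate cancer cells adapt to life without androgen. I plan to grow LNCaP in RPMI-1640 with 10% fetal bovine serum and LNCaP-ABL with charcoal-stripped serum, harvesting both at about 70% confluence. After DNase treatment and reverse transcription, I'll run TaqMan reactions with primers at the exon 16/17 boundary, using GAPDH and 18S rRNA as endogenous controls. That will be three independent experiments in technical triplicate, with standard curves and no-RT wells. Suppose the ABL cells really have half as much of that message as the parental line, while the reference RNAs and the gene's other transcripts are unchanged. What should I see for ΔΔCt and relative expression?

The first consideration is which RNAs the assay counts. CUX1 produces several transcripts, so primer position could affect the measured difference. The short p75 message is described as starting within intron 20 and therefore lacks exons 16 and 17. Missing it would matter for a measurement of total CUX1, but the target here is the full-length message, and excluding p75 prevents an unchanged transcript from diluting the decrease. The p110 protein arises by cleavage of p200 and contributes no separate message.

A related concern is CASP, the alternatively spliced product that shares the gene's upstream exons. If it supplied half the parental signal, a true halving of p200 would read as 0.75. However, CASP diverges after exon 14, so the 16/17 junction of the p200 transcript excludes it. This requires only that the exon numbers refer to the p200 reference sequence, since CASP has its own numbering.

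Normalisation could also mislead if androgen withdrawal altered GAPDH or 18S, and a twofold fall in the references would erase the result. Here they are stipulated to be unchanged, and the Ct difference between the two provides a useful check in the real samples.

With amplification efficiency near 100%, half as much template takes one extra cycle to reach threshold. At equal input, the p200 Ct should therefore be about one cycle later in ABL, while the reference Ct values stay the same. Taking ΔCt as target minus reference, and ΔΔCt as ABL minus parental, the expected ΔΔCt is about +1. Relative expression, 2^(−ΔΔCt), is then about 0.5, with LNCaP set to 1, using either reference. An efficiency of 90% would shift ΔΔCt only to about +1.08, which the standard curves can correct.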